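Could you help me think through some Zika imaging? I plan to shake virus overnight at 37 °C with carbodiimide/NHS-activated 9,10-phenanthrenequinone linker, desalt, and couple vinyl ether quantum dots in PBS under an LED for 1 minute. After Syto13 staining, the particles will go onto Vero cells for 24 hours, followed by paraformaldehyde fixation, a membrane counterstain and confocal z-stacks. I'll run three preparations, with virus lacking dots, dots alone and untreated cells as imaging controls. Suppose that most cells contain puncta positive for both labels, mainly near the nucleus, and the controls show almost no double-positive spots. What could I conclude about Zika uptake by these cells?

The overnight shake at 37 °C stands out, because Zika loses infectivity over hours at that temperature, and the activated linker will also modify envelope lysines. You will probably add fewer infectious particles than you started with. To undo an uptake result, though, the treatment would have to leave little that cells could bind and internalise. Flaviviruses generally lose infectivity well before they fall apart, and noninfectious particles can still be endocytosed. Syto13 becomes bright when bound to nucleic acid, so discrete spots carrying both labels also argue against loose envelope protein or free dots. Dye leaking into the cells would mainly give nuclear and broader cytoplasmic staining.

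Provided your stock is purified virus and the z-stacks place the spots inside the membrane outline in all three preparations, you can reasonably conclude that most of these Vero cells internalise the labelled Zika particles and accumulate them near the nucleus by 24 hours. Your controls make autofluorescence and bleed-through unlikely explanations. The location fits transport to late endosomes or lysosomes, although naming the compartment would take a marker such as Rab7 or LAMP1.

The puncta represent input material whose labels have stayed together, so they measure uptake rather than fusion or replication, and each may contain several particles. Report the percentage of positive cells and the number of internal double-positive puncta per cell, using the three preparations as your replicates.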